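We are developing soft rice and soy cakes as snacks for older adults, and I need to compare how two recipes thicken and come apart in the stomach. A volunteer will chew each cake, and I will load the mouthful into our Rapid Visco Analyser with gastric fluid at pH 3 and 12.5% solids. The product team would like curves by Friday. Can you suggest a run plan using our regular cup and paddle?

A quick run could make a cake look slow to disintegrate when the paddle had merely been pushing it around the smooth cup in one piece. Its viscosity could be misleading too, in an unknown direction.

Before collecting curves, secure three 1 × 1 × 50 mm plastic baffles upright on the cup wall, equally spaced. Retain your regular paddle. The remaining gap of about 1 mm lets it work the mouthful against fixed edges.

This arrangement is unproven for your cakes, so spend one run checking that the strips survive warm acid, nothing jams and no lump clings to the paddle. Begin at 120 rpm and 37 °C, adjust if required, and use identical conditions thereafter. Collect three two-hour runs per recipe in shuffled order, sampling once a second.

Show the team the unfiltered curves. The closing baseline compares thickness, without being an absolute viscosity. Short spikes probably signal pieces snagging at the baffles, so an earlier end to them suggests faster disintegration. Back that up by neutralising and wet-sieving each digest on the day.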